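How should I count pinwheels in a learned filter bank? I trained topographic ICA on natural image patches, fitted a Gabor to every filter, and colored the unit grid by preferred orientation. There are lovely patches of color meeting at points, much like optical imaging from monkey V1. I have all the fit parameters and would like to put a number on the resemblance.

**Best answer:** First find out whether those patches exist in visual space. Your grid can represent cortex only if it is smoothly retinotopic, and topographic ICA is only locally so. Distant grid clusters can view the same pixels with orthogonal orientations, so expect salt-and-pepper once they are overlaid.

Drop fits whose mean absolute error exceeds 12.5% of the filter's range. Draw every remaining unit at its fitted center, unsmoothed, with a cyclic color for orientation modulo 180°. This is the map to judge.

For a number, divide orientations into four equal ranges, then five, then six. Bin each class's M centers into B equal spatial bins, with B near M. Calculate D = Σ p log(pB) over occupied bins, where p is the bin's fraction of centers. Rank it among 10,000 sets of M uniformly random points in that region.

A middling rank means no detectable domains, and the lowest 5% means unusually even spacing. Both argue against monkey-like organization. A high rank could reflect crowded centers, so compare it with orientations shuffled among fixed positions. Count pinwheels only if the domains hold up.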